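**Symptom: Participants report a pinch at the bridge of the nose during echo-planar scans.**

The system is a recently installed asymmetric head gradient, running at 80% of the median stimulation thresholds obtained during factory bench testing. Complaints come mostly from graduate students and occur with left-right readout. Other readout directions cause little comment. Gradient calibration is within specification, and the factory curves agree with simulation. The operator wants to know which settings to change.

**Likely cause:** The left-right limit is too high. This face-stimulating axis gains roughly 20 mT/m of threshold per centimeter footward and is also the most age-sensitive. Shallow placement or older factory volunteers can therefore defeat a 20% margin while other axes and simulations look fine. The slope comes from one coil, so measure yours.

**Remedy:** Reduce left-right drive, then establish its limit in the scanner.

1. Enroll 20–30 people representing your participants' ages, including young adults.
2. Use the working RF coil at its deepest practical position, and measure glabella offset from isocenter on localizers.
3. Find and refine first sensation at several rise times, noting its site. Repeat 2 and 4 cm footward.
4. Retaining nonresponders, fit logit(P) = β0 + β1τ + β2G + Σ(aₖ + bₖτ)φₖ, with zero-to-peak rise time τ, amplitude G, and mean-centered age and offset φₖ.
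5. Base the limit on G50 = −[β0 + β1τ + Σ(aₖ + bₖτ)φₖ]/β2 at the intended ages and deepest position. Half of people feel this level.

**Caution:** Retesting only the factory volunteers leaves any age bias intact.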